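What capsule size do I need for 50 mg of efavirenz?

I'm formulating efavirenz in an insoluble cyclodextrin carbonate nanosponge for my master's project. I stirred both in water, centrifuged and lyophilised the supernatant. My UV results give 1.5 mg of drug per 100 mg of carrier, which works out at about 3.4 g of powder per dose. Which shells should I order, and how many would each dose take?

Reload from ethanol before ordering shells, since you might need only about a tenth as much powder. Water barely dissolves efavirenz, which probably limits uptake, and your discarded pellet may contain product.

If your polymer stays insoluble and non-sticky in absolute ethanol, stir it at 5 mg/mL with fully dissolved drug at 10 mg/mL for 48 hours. Filter, dry the solid and reassay, because this gain isn't established across drugs. Then size your capsules from bulk density and powder mass, which is 50 mg × (1 + 100/L), where L is milligrams of drug per 100 mg of carrier.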